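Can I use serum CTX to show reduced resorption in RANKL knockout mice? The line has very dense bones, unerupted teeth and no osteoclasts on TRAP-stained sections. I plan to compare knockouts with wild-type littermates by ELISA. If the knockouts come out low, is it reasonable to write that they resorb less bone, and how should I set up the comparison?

Yes, that reading is sound. The dense-boned mice in which CTX gives trouble are those whose osteoclasts are present but work badly, such as mice with global Snx10 deficiency. Their CTX can be well above normal even though the cells remove almost no mineral in culture.

Your mice have no osteoclasts, so there are no weak cells for the marker to pass off as healthy. Also, both of the unconfirmed explanations for that mismatch would push CTX upward. One invokes many feeble osteoclasts on an enlarged surface, and the other invokes low calcium, high PTH and rickets. Neither would produce a falsely low value.

You can run the ordinary comparison.

1. Choose knockouts and wild-type littermates matched for age and sex, because growth strongly affects CTX.
2. Give both groups the same soft diet. The toothless mice need it, and you want to avoid a dietary difference between genotypes.
3. Bleed all animals at the same hour under the same feeding conditions, then process and freeze the sera identically.
4. Use an ELISA validated for mouse serum. Run duplicates, include the kit controls, and spread both genotypes across the plates.
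5. Check the lower limit of quantification. Report anything beneath it as below the limit instead of entering zero.
6. Plot each mouse and compare the genotypes, using an analysis that allows for values below the limit if you have any.
7. Present the TRAP sections beside the serum data so that readers can see the absence of osteoclasts.

You do not need a pit assay to support this claim. If CTX is low in the knockouts, write that bone resorption is reduced.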